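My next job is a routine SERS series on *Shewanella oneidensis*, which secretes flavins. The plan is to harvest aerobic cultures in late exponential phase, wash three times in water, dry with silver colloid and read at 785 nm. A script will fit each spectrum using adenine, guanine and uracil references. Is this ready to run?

The fit assumes that exported compounds are gone for good, yet the cells get dried after rinsing. Any treatment that makes cells leaky can bring back a supposedly removed compound from within. If flavins escape and adsorb, my script will force them into nucleobase scores or discard them as residuals.

I know that pyocyanin can dominate washed *Pseudomonas aeruginosa*, probably through release on drying, and that it does so out of step with broth colour. Whether flavins do likewise needs a pilot. I'll add riboflavin and flavin mononucleotide standards, and examine early exponential, late exponential and stationary cells at equal density. Alongside them I'll run the filtered last wash and supernatant from an undried cell–colloid mixture. If flavin bands appear only with dried cells, I'll expand the fit and fix the harvest phase before starting the series.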